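A low glucose yield from acid-digested cellulose suggests an impure powder. Yet some coarse grades merely dissolve incompletely in the customary hour, probably because acid penetrates their dense particles slowly. Milling and longer swelling recover more. In general, a test that needs contact reports only on the material reached.

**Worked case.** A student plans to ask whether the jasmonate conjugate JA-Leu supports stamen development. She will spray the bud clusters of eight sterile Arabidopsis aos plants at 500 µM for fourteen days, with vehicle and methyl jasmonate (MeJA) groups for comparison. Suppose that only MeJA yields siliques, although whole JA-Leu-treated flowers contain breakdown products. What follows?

Her target also lies beneath other material, which can keep an agent out and make its effect read low. JA-Leu corresponds to the acid, and the anthers to the particle's core. Breakdown products, like the glucose that is recovered, could come entirely from outer layers. Calling JA-Leu inactive might therefore be a false negative.

The result would be inconclusive. MeJA sprays rescue reliably, but the active hormone JA-Ile essentially fails, probably because conjugates miss the enclosed anthers. Buds cannot be milled, so she needs a gentler way in, such as application inside them, as yet untested. She should establish reproducible JA-Ile rescue, using at least six plants per group, and then apply JA-Leu identically alongside JA-Ile, MeJA and vehicle.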